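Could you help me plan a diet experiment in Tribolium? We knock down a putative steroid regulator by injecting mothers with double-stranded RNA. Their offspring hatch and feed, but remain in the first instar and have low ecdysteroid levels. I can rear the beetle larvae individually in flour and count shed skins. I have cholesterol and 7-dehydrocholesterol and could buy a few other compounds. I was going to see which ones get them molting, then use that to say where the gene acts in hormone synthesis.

Buy ecdysone, and keep counting after the first shed skin. RNAi usually leaves residual activity. In Drosophila, either of your sterols can push most larvae through one molt even when many enzymes are reduced, so stopping there could wrongly implicate sterol supply.

1. Establish the benchmark first. Find an ecdysone dose that takes knockdown larvae efficiently through at least two molts. If few get there, sort out delivery before interpreting any precursor.
2. Set up replicated knockdown and control groups on vehicle, cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone. Include 5β-ketodiol and 5β-ketotriol if you can. Without them, full rescue by hormone alone cannot separate a late block from general weakness. Try knocking down the beetle counterpart of npc1a as a supply reference.
3. Record each larva's size and furthest instar once controls have reached at least the third. Follow cholesterol groups toward adulthood. Keep vehicle groups just as long, since parental RNAi can wear off.
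4. Take the fraction reaching the third instar or beyond and calculate (precursor − vehicle)/(ecdysone − vehicle). Values around one mean the precursor matches the hormone. Judge differences by your replicate spread, as no threshold has been validated.
5. Interpret the whole series. If cholesterol makes development essentially normal, investigate uptake or trafficking. If rescue switches from poor to full between neighboring compounds, the last limiting reaction lies there, though earlier ones may also suffer. If each later compound does somewhat better, suspect a regulator shared across the pathway.
6. Check biosynthetic enzyme transcripts in the hormone-producing tissue, using later larval injections if you need bigger animals. Whole-body values can fall simply because that tissue is smaller. Neither raised npc1a expression nor higher titers on cholesterol proves a transport problem.

This reasoning rests on a few fly knockdowns and may not transfer exactly to beetles. Try several doses, because unequal uptake or stability in flour could imitate a gradual trend.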